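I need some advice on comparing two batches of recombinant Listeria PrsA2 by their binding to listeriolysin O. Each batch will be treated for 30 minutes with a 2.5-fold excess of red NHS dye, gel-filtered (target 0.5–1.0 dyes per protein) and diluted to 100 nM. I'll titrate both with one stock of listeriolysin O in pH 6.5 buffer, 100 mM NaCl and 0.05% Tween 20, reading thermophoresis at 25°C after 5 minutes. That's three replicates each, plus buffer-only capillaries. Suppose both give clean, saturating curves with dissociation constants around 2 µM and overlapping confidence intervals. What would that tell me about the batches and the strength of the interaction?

The obvious reading is that both batches bind listeriolysin O equally well. That could mislead if the labelled protein were concentrated enough to make both curves reflect stoichiometric titration, hiding different affinities. Here, 100 nM is twentyfold below the dissociation constant, so ligand depletion is minor. Labelling is light and matched, and any concentration error in the shared listeriolysin O stock would shift both estimates together.

The reading holds: the batches have indistinguishable affinity within the precision of your three replicates. The interaction is of moderate strength, with half the binding-competent PrsA2 occupied at about 2 µM listeriolysin O under these conditions, which is reasonable for a chaperone that must release its client.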